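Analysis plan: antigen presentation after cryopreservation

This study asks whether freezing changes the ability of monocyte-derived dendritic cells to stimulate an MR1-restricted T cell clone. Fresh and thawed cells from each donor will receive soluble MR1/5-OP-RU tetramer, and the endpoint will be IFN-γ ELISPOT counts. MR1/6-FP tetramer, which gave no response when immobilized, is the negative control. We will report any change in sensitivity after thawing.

Control qualification will precede the main comparison. An MR1/6-FP reagent that is inactive when immobilized may stimulate at high concentrations in dendritic cell cultures. Treating it as zero would overstate ligand specificity there. Because this behavior is unexplained and known from only one clone, we will check fresh and thawed cells separately.

Each preparation will receive both tetramers at matched concentrations from 0.003 pM to 3 nM. Background will be the count from dendritic cells plus T cells without tetramer. We will plot 6-FP separately and flag every dose at which it reproducibly exceeds background. Its counts will not be subtracted as a blank. If it rises without leveling off, we will report the onset dose and no EC50.

The 5-OP-RU counts will be fitted to bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. Fresh and thawed EC50 values will be compared by extra sum-of-squares F-test.

Any single-dose comparison must use a clear, unsaturated 5-OP-RU response with 6-FP at background in both preparations. Flagged doses will not support claims of strict ligand specificity.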